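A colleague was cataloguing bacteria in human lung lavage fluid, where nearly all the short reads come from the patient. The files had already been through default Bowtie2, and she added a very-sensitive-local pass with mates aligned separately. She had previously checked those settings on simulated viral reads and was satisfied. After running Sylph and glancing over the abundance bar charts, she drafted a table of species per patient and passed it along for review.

The extra pass was validated on viruses, but the table counts bacterial species. In host-rich samples, those settings can cut Sylph richness by about two-thirds, even after earlier cleaning. Rare species go first, so the bar charts barely change. She should profile default and sensitive versions of her own reads, using one human reference, and calculate 1 − (sensitive count / default count) per patient, since the size is untested for lavage. The table should show both counts, because the vanished species could be real bacteria or false calls from human reads.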